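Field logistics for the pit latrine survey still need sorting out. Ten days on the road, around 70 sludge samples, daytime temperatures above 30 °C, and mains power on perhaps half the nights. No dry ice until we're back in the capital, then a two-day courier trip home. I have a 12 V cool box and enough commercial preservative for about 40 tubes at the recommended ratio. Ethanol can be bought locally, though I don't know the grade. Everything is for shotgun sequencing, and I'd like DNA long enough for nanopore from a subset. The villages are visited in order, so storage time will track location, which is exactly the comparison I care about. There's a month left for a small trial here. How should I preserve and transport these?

I'd put every sample in the commercial preservative, using less sludge per tube to keep the recommended ratio. Halving the volumes gives you 80 tubes, and most extractions need only about 200 to 250 mg. Order more now if you can, since the trial will use some. Avoid changing preservative between villages, which would add a second bias that tracks location.

1. Run the trial this week on three sludges, as close to latrine material as possible. Compare immediate freezing with preservative and 95% ethanol, held at 35 to 40 °C for 0, 7 and 14 days. Check yield, fragment length and, if turnaround allows, shallow shotgun profiles.

2. In the field, sample at a consistent depth, homogenise, and measure with a small scoop into prefilled screw cap tubes. Shake until dispersed, because the inside of a lump stays unpreserved.

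3. Keep tubes in the shaded cool box, running from the vehicle by day and mains when available. Aim for steady cooling, as intermittent freezing and thawing can damage DNA.

4. Measure the storage effect by taking preserved aliquots of one trial sludge along, with matching aliquots frozen at home. Include a few field blanks, and resample the first village on the way back if feasible.

5. Ship with cold packs, or freeze once in the capital if the courier can guarantee dry ice throughout. Start permits and confirm the shipping classification now.

6. Extract in batches randomised across villages. Use bead beating for all the shotgun libraries and a gentler extraction for nanopore, collecting a second tube for that subset.

If you cannot stretch the preservative and ethanol passes the trial, use ethanol for all 70, at about four volumes per volume of sludge, and save the preservative for nanopore duplicates. It needs to be undenatured and at least 95%, so try a hospital supplier and pack an alcoholmeter. Clear it with the courier first, since it is flammable.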